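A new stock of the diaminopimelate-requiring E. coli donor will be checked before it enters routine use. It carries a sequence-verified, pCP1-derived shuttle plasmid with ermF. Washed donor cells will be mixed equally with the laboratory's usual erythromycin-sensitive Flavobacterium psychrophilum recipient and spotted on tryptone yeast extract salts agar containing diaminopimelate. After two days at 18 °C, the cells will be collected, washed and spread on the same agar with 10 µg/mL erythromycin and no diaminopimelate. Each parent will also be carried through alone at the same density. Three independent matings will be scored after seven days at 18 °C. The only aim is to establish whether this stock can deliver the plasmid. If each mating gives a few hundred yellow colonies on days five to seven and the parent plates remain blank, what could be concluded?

Colonies on the selective plates demonstrate delivery only if neither parent could have produced them without transfer. The donor cannot build its cell wall without diaminopimelate, and washing removes most of what was supplied during mating. Residual traces could not support hundreds of colonies appearing nearly a week later. A donor that had lost its requirement would be tested by the donor-only plates, and yellow pigment with slow growth at 18 °C fits Flavobacterium psychrophilum in any case.

Spontaneous erythromycin resistance in the recipient would give the right color and timing, as might sensitive cells growing through a weakened drug. However, the recipient alone passes through the same steps at the same density and yields nothing. A chance early mutation could inflate one mating, but hundreds of colonies in all three, with none in the controls, cannot reasonably be explained that way. A resistant yellow contaminant in either stock should likewise have appeared on that parent's plates.

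The single-parent controls cannot reveal something that happens only when the two organisms are together. Could donor cells shelter sensitive recipients? The ermF product methylates the ribosomes of the cell that makes it and does not destroy erythromycin, so it offers neighbors no protection. Conversely, recipients held back by the drug are an implausible source of enough diaminopimelate to raise donor colonies, which would not be yellow. Transfer remains the straightforward explanation, particularly as pCP1-derived plasmids replicate in this species and the construct has been sequenced.

The counts would not give a precise transfer frequency, because recipients can divide after acquiring the plasmid, and they would not establish its long-term stability. Neither is being claimed. Testing colonies by PCR would add direct confirmation, but it is very unlikely to alter this limited decision. The stated result would support, with high confidence, the conclusion that the new stock delivers the plasmid to the usual recipient, and the stock can enter routine use without further checks.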